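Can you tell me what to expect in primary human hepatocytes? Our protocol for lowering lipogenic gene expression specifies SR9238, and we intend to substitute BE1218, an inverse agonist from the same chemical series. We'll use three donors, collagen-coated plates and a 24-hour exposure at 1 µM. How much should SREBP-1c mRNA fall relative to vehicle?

The substitution assumes that two compounds with one classification are interchangeable. But a modest structural edit can turn a receptor's suppressor into an activator, probably by altering which helper proteins bind. When that happens, adjusting the dose won't recover the intended effect. Your treatment could stimulate the lipogenic programme, leaving you to conclude that these donors respond abnormally to LXR inhibition.

I suspect a rise, in fact. Label and scaffold fail to predict direction in this series: BE1218 partially activates the ABCA1 reporter in astrocytoma cells, where SR9238 and GSK2033 suppress it. It also drives a hepatic lipogenic reporter to roughly four-fifths of the T0901317 maximum. That is tumour-line behaviour, at odds with earlier reports, so primary cells could differ.

Before switching, titrate BE1218 and SR9238 up to 1 µM in each donor, including vehicle, T0901317 and a viability check. Measure SREBP-1c itself, subtract vehicle, and divide by the maximal T0901317 increase. Coactivator recruitment to LXRβ can support an activator call, but won't reliably predict hepatic lipogenesis. Make the swap only if BE1218 gives a negative response at your working concentration.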